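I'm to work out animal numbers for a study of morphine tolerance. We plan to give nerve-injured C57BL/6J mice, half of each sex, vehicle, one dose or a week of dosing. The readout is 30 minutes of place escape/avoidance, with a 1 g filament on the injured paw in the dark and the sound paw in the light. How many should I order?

Any power calculation starts from one effect size, and mine would be a blend of two populations. If they behave differently, the blend could be small even when one responds strongly. It reminds me of neurons that fire at two opposite points in a stimulation cycle: average their spike phases and the peaks cancel, so a tightly driven cell scores as indifferent.

My two peaks would be the sexes, though I'd expect dilution more than cancellation. Under this protocol, vehicle males can drift toward the light while females don't, and session totals can look alike. That rests on little evidence, and nobody knows why. Still, it would halve my pooled effect and roughly quadruple the numbers needed. Worse, extra females wouldn't reveal tolerance if they had no avoidance for morphine to suppress.

So the main order waits for a vehicle pilot in each sex, with sham and unstimulated controls. I'll plot six five-minute bins per mouse and look for overall dark preference with a convincing first-to-last rise in time in light. If females fail, I'll try stronger or more frequent stimulation and validate again. Then I'll size groups from the variability of those shifts. The protocol will allow pooling only if both sexes pass and behave similarly, and will record tolerance as inconclusive in any sex that still fails.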